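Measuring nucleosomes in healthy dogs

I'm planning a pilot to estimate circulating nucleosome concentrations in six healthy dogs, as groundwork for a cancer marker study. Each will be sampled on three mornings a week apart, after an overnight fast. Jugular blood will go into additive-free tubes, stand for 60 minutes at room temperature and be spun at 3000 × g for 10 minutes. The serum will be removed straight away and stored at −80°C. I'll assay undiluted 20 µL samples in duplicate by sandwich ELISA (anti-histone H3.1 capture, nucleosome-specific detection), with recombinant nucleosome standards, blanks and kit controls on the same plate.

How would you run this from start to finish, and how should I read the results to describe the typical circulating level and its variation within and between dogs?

Switch to EDTA plasma, because serum will not reliably give you the circulating level. Keep your fasting schedule, spin within a fixed 30 minutes or so, avoid the buffy coat, and freeze aliquots at −80°C. Run the ELISA as planned, with all 18 samples on one plate. Average the duplicates, then report the median and range of the six dog means, with each dog's week-to-week CV and the duplicate CV. Treat these as preliminary estimates.

During an hour of clotting, leukocytes release nucleosomes, which can raise serum readings substantially and unevenly. That would inflate both your baseline and its apparent biological variation, even with every kit control passing.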